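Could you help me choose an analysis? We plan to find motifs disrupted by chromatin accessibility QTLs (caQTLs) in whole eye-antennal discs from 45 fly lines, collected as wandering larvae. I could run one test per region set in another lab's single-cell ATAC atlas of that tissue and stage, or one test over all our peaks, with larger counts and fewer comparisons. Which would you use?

Ask what those larger counts consist of. Enlarging a sample helps when the additions carry the effect, but when they come from places where nothing is happening, they drag the estimate toward zero. Cell biologists meet this with DLC1, which suppresses the signalling protein Rho at a vessel-lining cell's bottom membrane yet looks inactive when the whole cell is assayed.

A factor confined to one of your cell types is similarly local. Other cells' peaks add unrelated caQTLs and unused motif matches, so you could end up crediting only the factors that work everywhere.

Use the atlas sets. The other lab's genotypes don't matter, since their data only define regions. Within each set, compare your caQTLs with tested, non-associated SNPs from that very set, or you will mistake the cell type's usual motif content for genetic effects. Apply Fisher's exact test and correct over all motif and set combinations. Look at the counts before filtering, because a real cell-type-specific motif may be altered by only 30 to 50 caQTLs. Keep the all-peak test as a companion for broadly acting factors.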